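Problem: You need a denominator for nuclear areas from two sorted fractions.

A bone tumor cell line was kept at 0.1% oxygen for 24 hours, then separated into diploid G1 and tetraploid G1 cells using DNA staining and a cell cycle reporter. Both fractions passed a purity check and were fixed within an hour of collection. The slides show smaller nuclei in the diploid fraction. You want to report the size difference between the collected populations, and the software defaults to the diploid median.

A sort records DNA content only at the moment of sorting. This matters when severely hypoxic cells are expanded afterward, because the diploid fraction may develop enlarged nuclei over several passages in normal oxygen. The evidence for that is limited to one line, but it is reason to compare expanded progeny with never-exposed diploids of the same passage.

Here the cells were fixed within an hour. They had no passages in which to drift, so the slides represent the populations you collected. Accept the default denominator.

1. Segment both sets of images with identical settings, excluding debris and touching nuclei.
2. Find the median area of the diploid fraction.
3. Convert each measurement to log2(area / diploid median), and plot both fractions on shared bins.
4. Report the tetraploid-to-diploid median ratio for each independent sort, along with the proportion of tetraploid nuclei exceeding the diploid 95th percentile.

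Read the smaller diploid nuclei at face value, and state in the legend that both fractions were exposed and then fixed directly after sorting.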